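A plant biologist would naturally assume that a fluorescent protein, given all night, has reached its destination. Yet in leaf cells kept dark, one bound for the chloroplast's internal membranes can linger in the surrounding fluid, probably because insertion needs a light-driven proton gradient. The cell's condition can decide whether a finished protein completes its journey.

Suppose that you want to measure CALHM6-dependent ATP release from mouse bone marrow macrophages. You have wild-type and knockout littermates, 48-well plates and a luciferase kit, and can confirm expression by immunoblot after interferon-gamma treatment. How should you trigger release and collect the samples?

The blot, like the fluorescence, proves manufacture alone, and a protein held short of its workplace can appear useless. Here the destination is the plasma membrane, and activation probably does for CALHM6 what light does in the leaf cell. A quick attempt to open the channel could therefore miss its contribution.

Brief calcium removal works for CALHM1 but gives no detectable release through CALHM6, even after strong induction. Collect during stimulation instead.

1. Plate 150,000 resting cells per well in medium with normal calcium and no chelator.
2. Add 50 µg/ml poly(I:C), 100 ng/ml LPS and, to slow ATP breakdown, 1 mM ARL 67156. Give controls of both genotypes the inhibitor alone.
3. Leave for three hours at 37°C without changing the medium.
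4. Assay the supernatants, and subtract the knockout's stimulated increase from the wild type's.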